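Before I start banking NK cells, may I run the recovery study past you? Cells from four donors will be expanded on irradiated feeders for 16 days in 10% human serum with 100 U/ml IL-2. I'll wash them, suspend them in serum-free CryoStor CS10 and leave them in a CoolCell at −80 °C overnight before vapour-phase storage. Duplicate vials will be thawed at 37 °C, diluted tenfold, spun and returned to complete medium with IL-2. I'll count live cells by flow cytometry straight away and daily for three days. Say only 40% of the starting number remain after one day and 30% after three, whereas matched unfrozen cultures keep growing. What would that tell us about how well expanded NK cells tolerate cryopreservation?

The cells first pass from human serum into serum-free freezing medium, which might seem to remove protection. CS10, however, contains 10% dimethylsulfoxide and is formulated to work without serum. It would have to perform far worse than a serum-rich mixture to explain a 60% loss, and there is little reason to expect that. Overnight CoolCell freezing, vapour storage and rapid thawing are also appropriate.

Cells can next be left in the vial or discarded with the supernatant. Such handling might cost roughly 10–20%, well short of the observed loss, and it would already appear in the immediate count. Irradiated feeders should have largely disappeared by day 16, so they should scarcely inflate the starting number.

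Once returned to serum and IL-2, the cells have the same support as the growing controls. Some may exclude viability dye while already committed to apoptosis, then fragment and leave the counting gate overnight. The immediate count can therefore flatter recovery, but the daily counts capture this delayed death. Provided clusters are dispersed and counts are absolute, a further fall represents real loss.

The result would show that these expanded NK cells tolerate a standard cryopreservation procedure poorly, with about 60% lost by one day and 70% by three, and no net regrowth. Any division among survivors would mean that actual death was greater. The immediate count will separate losses during freezing and recovery from later death. Banking should allow for roughly 30–40% yield after resting, with the survivors' cytotoxicity and any improved protocol assessed separately.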